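How inactive is something that is supposed to be off? Plant cells given an estradiol-controlled gene for making auxin, a growth hormone, can express enough without estradiol to form extra callus tissue. Treating them as a blank hides the gene's benefit. Comparison with cells lacking the added gene reveals it.

Any partly disabled state needs measuring against a true zero before it can serve as one.

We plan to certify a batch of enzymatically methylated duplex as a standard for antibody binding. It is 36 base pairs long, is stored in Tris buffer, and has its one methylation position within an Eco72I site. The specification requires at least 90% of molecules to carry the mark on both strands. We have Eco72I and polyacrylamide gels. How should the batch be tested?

DNA marked on one strand corresponds to the uninduced cells, being easily presumed unresponsive, while fully methylated DNA supplies the real baseline. In fact Eco72I cuts roughly half of hemimethylated DNA under the conditions below, whichever strand is marked. Unlike the plant leak, this remainder is useful, because it exposes unfinished molecules. It exposes only some, however, so counting all survivors as finished would flatter the batch.

1. Anneal unmethylated, top-methylated, bottom-methylated and fully methylated controls with the batch's flanking sequence.
2. Digest controls and sample at 1.8 units per pmol for 16 hours at 37°C.
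3. Run a 20% polyacrylamide gel with 8 M urea. Require complete cutting of the unmethylated control and almost none of the fully methylated one.
4. Measure the fractions cut in the hemimethylated controls, h, and the sample, C. Incomplete methylation lies between C and C/h.
5. Pass the batch only if C/h is at most 10%. With h near 0.5, that permits about 5% cleavage.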